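A quick look at a brightly stained nerve ending would score it as healthy. Hours after certain antibody injuries in mice, however, its internal skeleton lies in fragments that still take the stain.

A quick look at a PET scan can similarly place injected cells in bone. Dying cells release their radioactive metal label, which circulates and settles there without them. Both signals survive the breakdown of what they represent, and the second also travels.

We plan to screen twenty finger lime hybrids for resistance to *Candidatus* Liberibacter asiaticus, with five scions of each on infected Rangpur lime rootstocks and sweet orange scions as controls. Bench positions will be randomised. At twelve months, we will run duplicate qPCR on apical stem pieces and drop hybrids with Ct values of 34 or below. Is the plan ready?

The decision rests on a durable trace, read after ample time for movement and decay. Such traces overstate where their intact source is.

| Part | Nerve | PET | Citrus |
|---|---|---|---|
| Signal | Stain | Radioactivity | Bacterial DNA |
| Taken to mean | Intact ending | Cells in bone | Susceptible scion |
| Other source | Fragments | Released metal | Probably imported or dead bacteria |

As written, the plan risks dropping resistant hybrids. Released metal can be cleared with a drug, but the rootstock must stay to provide the challenge, so we need different evidence.

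On infected rootstocks, even shoot tips can test positive, occasionally as strongly as sweet orange, while leaves stay negative and budwood transmits nothing. Replace the stem rule with these tests:

- Sample midribs and young flush repeatedly, ideally for two years.
- Graft two 3–5 cm apical pieces onto healthy sweet orange, and test recipient leaves at 12 and 24 months.
- Last, cut back to 5 cm above the union and test new leaves after 30 days.

Keep hybrids that remain negative in all three while controls turn positive.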